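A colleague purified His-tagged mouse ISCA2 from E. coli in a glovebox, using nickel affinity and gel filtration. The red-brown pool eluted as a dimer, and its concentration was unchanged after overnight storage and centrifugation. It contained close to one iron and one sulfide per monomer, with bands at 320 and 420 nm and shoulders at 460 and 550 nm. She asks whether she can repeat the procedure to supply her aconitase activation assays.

A hasty review would send this preparation to the open bench because of the protein's family name, adding oxygen exposure with nothing to gain. The glovebox becomes a problem when a carrier fails to stay soluble there. That can happen with His-tagged mouse ISCA1, which can instead be recovered in air with most of its cluster. Even for ISCA1, the cause is unknown and laboratories have had mixed results, so each protein needs its own check.

This protein is ISCA2, which purifies well anaerobically, and her centrifugation confirms that it stayed dissolved. Its iron and sulfide content fits about one [2Fe–2S] cluster per dimer, and its spectrum is as expected.

She should repeat the glovebox procedure unchanged. For each batch, she should spin the pool, record the spectrum, and measure protein, iron and sulfide. Occupancy is the smaller of iron and sulfide per monomer, and moles of cluster equal moles of soluble monomer × occupancy / 2. She can then run the assays anaerobically with DTT, supplying at least four irons per apo-aconitase.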